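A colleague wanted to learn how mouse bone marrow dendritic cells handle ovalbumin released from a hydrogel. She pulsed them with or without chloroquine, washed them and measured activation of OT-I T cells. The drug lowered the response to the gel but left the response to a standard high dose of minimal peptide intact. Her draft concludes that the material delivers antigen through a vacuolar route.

Most people would repeat the experiment with bafilomycin, but that drug needs the same missing control, a stain for surface H-2Kb. Chloroquine can reduce MHC-I on human dendritic cells while peptide controls look normal, probably because excess peptide saturates T cells. That evidence is slim and may not extend to mice, so she should check directly.

She should stain under each assay condition and calculate the drug-to-vehicle ratio of background-subtracted fluorescence for each mouse. She should also retest the drug with peptide diluted to match the gel's response. If H-2Kb declines, her draft can claim drug sensitivity but cannot distinguish defective processing from scarcer MHC-I.

Assigning a route requires inhibitors that spare H-2Kb and viability. Candidates are epoxomicin (0.25 µM), MG132 (10 µM) and a cathepsin S inhibitor (5 µM), present 30 minutes before and throughout a three-hour pulse. Sensitivity to both proteasome inhibitors warrants confirmation by TAP blockade. She should interpret cultures with and without simultaneous LPS (100 ng/ml) separately, because TLR4 stimulation may introduce proteasome dependence.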